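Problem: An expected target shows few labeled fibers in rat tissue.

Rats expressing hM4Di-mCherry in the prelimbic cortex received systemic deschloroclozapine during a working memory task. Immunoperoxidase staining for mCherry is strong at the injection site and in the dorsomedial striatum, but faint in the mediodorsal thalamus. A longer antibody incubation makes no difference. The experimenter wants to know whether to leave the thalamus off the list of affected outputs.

Possible cause: Thalamic branches may contain too little receptor fusion to stain. Systemic ligand can nevertheless reduce their output by inhibiting cortical cell bodies.

Remedy: Map the projection with unfused mCherry, matching the vector, injection and expression time. Verify similar cortical labeling, then stain and image both groups identically. This mismatch is not established for every pathway, so the check matters. If free reporter reveals thalamic axons, list that output as potentially inhibited. With fusion staining alone, report low detectable receptor and leave thalamic involvement open.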